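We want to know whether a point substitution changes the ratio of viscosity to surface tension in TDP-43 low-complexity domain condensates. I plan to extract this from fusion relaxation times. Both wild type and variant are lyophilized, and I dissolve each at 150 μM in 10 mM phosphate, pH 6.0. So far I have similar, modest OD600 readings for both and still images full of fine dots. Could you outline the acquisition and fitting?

Reset the concentration before collecting movies, because your fit needs real mergers. At 150 μM, those dots may be droplets that stalled while tiny. Both proteins could then appear solid regardless of the substitution, and modest OD600 does not show that either is near saturation.

Dilute an aliquot twofold in the same buffer and watch for several minutes. Larger droplets or increased cloudiness would point to overloading, although fusion may need less protein still.

Next, prepare each protein fresh at 20, 40 and 80 μM, matching final pH and age. Around 40 μM is a reasonable guess for wild type, but support for that value is thin and the variant may differ. Score the fraction of contacts that merge, extend the series if needed, and choose a concentration at which both fuse. Record within the thioflavin T lag phase.

For each event, fit the aspect ratio to A(t) = 1 + (A0 − 1)exp(−t/τ), where A0 is its starting value. The slope of relaxation time τ against droplet radius estimates viscosity divided by surface tension.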